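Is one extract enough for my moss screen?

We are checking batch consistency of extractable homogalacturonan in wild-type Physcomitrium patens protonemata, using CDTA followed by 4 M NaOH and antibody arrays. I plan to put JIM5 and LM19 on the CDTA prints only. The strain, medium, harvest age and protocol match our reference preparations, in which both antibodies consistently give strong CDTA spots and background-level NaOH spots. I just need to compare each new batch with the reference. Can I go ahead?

Yes, use the CDTA prints as planned.

Leaving pectin antibodies off an alkali extract causes trouble when the wall holds on to pectin through the chelator step. That happens in spikemosses, where most homogalacturonan signal turns up in NaOH and JIM5 can still detect it. It is also a possibility in any untested species or tissue.

Your reference preparations settle the matter. You have already probed both extracts of the same material under the same conditions, and NaOH contributes nothing useful. Because LM19 is also blank there, the missing JIM5 signal is not simply a result of ester removal. This fits the usual behavior of the model moss, which belongs to a different lineage from spikemosses despite the similar name.

Run the screen in the ordinary way.

1. Weigh equal amounts of dry wall material from each batch and keep extraction volumes, times and temperatures constant.
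2. Print replicate dilution series of the CDTA extracts, with the reference extract and a buffer blank on every array.
3. Probe separate arrays with JIM5 and LM19, and include a control without primary antibody. Develop them under consistent conditions.
4. Subtract background and choose a dilution at which both the batch and the reference are below saturation.
5. For each antibody, calculate relative signal = batch CDTA signal / reference CDTA signal. Compare this with your normal variation between independent preparations, and repeat any batch that falls outside it.
6. Report the result as relative CDTA-extractable homogalacturonan epitope signal. It is a semi-quantitative comparison, so avoid converting it into total pectin mass.

There is no reason to spend these antibodies on the NaOH prints for the present batches. Revisit the allocation if you move to a species or tissue that your reference preparations do not cover.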